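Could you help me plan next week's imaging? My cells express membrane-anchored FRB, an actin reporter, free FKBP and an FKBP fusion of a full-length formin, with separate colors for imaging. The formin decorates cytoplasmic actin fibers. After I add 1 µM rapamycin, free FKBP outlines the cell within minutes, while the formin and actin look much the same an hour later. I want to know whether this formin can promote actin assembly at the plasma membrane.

Most people would first leave the rapamycin on overnight. That can improve recruitment, but such long exposure is toxic. Your free FKBP shows that the drug and anchor work. The formin is probably held by actin, so release it before judging its activity.

1. Record a baseline, then add 500 nM latrunculin A with 1 µM rapamycin.
2. Image at least once a minute for about 15–20 minutes, until micron-sized actin foci appear and the formin reaches the membrane. The foci may last only a few minutes.
3. Wash three times within about three minutes in warm medium containing 1 µM rapamycin and no latrunculin. Leave the cells in it.
4. Image immediately, since regrowth starts within two to three minutes, and continue for tens of minutes.

Compare actin in the outer 1 µm and the interior against cells pulsed and washed without rapamycin. Look for extra edge actin and poor central recovery. These conditions rest on limited work with DAAM1, so let your own movies set the timing.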